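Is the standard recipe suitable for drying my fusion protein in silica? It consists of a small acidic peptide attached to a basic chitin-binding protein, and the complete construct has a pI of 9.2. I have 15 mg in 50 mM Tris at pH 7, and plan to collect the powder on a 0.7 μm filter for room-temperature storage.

A hasty verdict based on the acidic peptide would have you changing buffers needlessly. Poor capture in Tris, and the reason to try glycine, arises when the whole protein is acidic or near neutral. Yours has an overall pI of 9.2, so keep your Tris.

Start with the routine 1 mL check, adding prehydrolysed tetraethyl orthosilicate at 1:50 to protein at 1 mg/mL. After an hour, spin, wash and confirm that little protein remains in the liquids. Then scale up, filter, wash and dry for 24–48 hours.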